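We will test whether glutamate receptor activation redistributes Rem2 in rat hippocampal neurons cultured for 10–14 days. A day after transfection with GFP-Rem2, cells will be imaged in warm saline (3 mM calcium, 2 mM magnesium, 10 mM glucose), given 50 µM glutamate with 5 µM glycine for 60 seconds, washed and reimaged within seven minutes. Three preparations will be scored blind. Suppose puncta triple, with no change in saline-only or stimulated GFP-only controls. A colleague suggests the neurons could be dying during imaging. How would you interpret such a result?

The colleague's concern is reasonable in principle, because glutamate can kill cultured neurons. To explain this result, however, it would have to make them leaky or badly misshapen within seven minutes of a single 60-second pulse. Excitotoxic death after a brief exposure generally develops over hours, if it occurs at all, and this stimulus is washed out promptly and given with 2 mM magnesium, which limits NMDA receptor current.

The stimulated GFP-only cells address the point directly. They receive the same glutamate and illumination, so membrane rupture would drain their soluble GFP, and dendritic beading would produce bright swellings. They show no change. The unchanged saline controls also argue against damage from handling or imaging. Whether some neurons die hours later has little bearing on what is measured here.

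A threefold rise in puncta, scored blind across three preparations, should therefore be read as rapid, Rem2-dependent redistribution of the fusion protein in living neurons in response to glutamate receptor stimulation. Cell death is not a credible explanation for it.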